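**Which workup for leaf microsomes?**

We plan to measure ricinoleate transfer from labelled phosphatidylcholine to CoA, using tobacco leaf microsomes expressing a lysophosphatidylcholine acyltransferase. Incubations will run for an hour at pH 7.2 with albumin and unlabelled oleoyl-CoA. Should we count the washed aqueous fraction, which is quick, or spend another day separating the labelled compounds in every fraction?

**Best answer**

Your product waits in an unstabilised mixture, where early forms tend to become later ones. Refrigerated respiratory syncytial virus shows the danger: its fusion protein refolds, escaping a shape-specific antibody while still being present.

Leaf thioesterases could similarly move your label out of acyl-CoA, making an active enzyme look idle.

Spend the day. Yeast microsomes hydrolyse ricinoleoyl-CoA about fivefold faster than oleoyl-CoA, albumin protects only the latter, and nearly all released ricinoleate becomes free acid despite the trap. In tobacco that's only a suspicion, so test both esters with empty-vector microsomes and your albumin concentration. Report transfer as acyl-CoA, including the protein-bound share, plus free acid from the chloroform, minus background. Add a control with the CoA scavenger DTNB in excess over thiols, which should block this route while sparing phospholipase release.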